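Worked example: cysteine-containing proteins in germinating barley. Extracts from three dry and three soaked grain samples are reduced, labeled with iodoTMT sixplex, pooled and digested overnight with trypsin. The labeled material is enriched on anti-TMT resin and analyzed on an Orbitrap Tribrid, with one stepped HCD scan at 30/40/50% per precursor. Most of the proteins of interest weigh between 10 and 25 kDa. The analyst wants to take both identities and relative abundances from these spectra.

The single scan is suitable here. A separate reporter scan becomes necessary when iodoTMT-labeled proteins are fragmented whole, because they need far more energy to release reporters than to give sequence ions. These barley proteins were cut with trypsin, so the precursors are peptides, which yield both kinds of ion under ordinary stepped HCD. The size of the parent protein is irrelevant. Search the spectra as usual, correct the reporters for isotopic impurities, normalize the channels, and combine the peptide values by protein to compare soaked grain with dry grain.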